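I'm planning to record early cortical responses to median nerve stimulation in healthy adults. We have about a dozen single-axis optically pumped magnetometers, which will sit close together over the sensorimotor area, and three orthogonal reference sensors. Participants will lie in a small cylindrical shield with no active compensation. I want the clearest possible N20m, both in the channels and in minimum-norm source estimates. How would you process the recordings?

A hasty analysis would pick whichever pipeline gave the biggest N20m, and here that generally means poorer signal-to-noise ratio (SNR). First-order homogeneous field correction (HFC) subtracts anything resembling a uniform field across your array, including some brain signal. Expect it to halve the sensor response, roughly. Noise generally falls further, even after reference regression, so SNR improves. Leaving HFC out costs something like two-thirds of the best source SNR, though the gap at the sensors may be smaller.

Notch out mains frequencies, filter to 3–150 Hz, discard bad channels and regress out the references. Make two copies, apply first-order HFC to one, and epoch both. Keep the channels, trials and inverse method identical.

Calculate SNR as |peak mean − baseline mean| / baseline standard deviation. An average of 300 trials, a 3 ms peak window and a baseline from −0.2 to −0.1 s will work. For every participant, compare the highest sensor and source-region values and their locations.

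Keep HFC if SNR generally rises and peaks near central areas across the group, despite the smaller waveform. Report both versions if the outcome is mixed, and otherwise omit it.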